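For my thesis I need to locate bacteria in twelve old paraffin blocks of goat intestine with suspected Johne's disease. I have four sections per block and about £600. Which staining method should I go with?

Go with Ziehl-Neelsen, which is cheap, works on old blocks and shows acid-fast bacilli within lesions. I'd allocate each block's sections like this:

1. Stain one with Ziehl-Neelsen, alongside a known positive control, and search macrophages under oil immersion.
2. Stain the adjacent section with H&E to map granulomatous lesions.
3. Reserve one for mycobacterial immunohistochemistry if lesions are present without visible bacilli.
4. Keep one spare for repeats or IS900 PCR, since staining cannot identify the organism as MAP.

The first two should fit your budget at a university histology lab, but get a quote. Goats can have very few bacilli, so a negative stain doesn't exclude Johne's disease. I'd skip FISH, as degraded RNA and optimization could use up your sections.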